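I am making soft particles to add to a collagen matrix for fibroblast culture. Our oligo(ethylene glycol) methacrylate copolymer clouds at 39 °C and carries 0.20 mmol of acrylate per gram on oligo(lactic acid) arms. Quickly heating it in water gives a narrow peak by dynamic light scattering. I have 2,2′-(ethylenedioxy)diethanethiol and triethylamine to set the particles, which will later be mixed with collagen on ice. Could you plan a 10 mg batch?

The usual choice is to heat everything together in water, but that can yield nicely sized aggregates with too few crosslinks to survive your ice bath. The collapsing chains probably leave most of the reagents in the water. Instead, combine polymer, dithiol and amine in tetrahydrofuran (THF) so that they precipitate together.

Your 10 mg contains 2 µmol of acrylate and needs 1 µmol of dithiol, or 0.18 mg. Dissolve the polymer in 20 mL of THF, then add 0.18 mL of 1 mg/mL dithiol in THF and catalytic triethylamine. Straight away, drip this into 60 mL of rapidly stirred, salt-free water at 70 °C. Keep it hot for two hours, vented in a fume hood while the THF boils away.

Before purifying the batch for cells, compare size and count rate hot, chilled and rewarmed. You want reversible swelling. If the chilled signal drops to near background, verify the acrylate content and adjust both reagent loadings. This check matters because the recipe has been established for only one copolymer.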